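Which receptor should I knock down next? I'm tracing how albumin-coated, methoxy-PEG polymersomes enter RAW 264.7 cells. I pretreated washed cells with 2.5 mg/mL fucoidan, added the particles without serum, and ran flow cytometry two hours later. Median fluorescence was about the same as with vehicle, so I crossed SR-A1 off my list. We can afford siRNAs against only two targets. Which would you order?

Best answer: Keep SR-A1 on your list. Under these conditions fucoidan can raise uptake of uncoated polymersomes, so your flat signal could be enhancement cancelling blockade. Before ordering, run bare and coated particles, each with fucoidan and vehicle. Subtract cell-only background, calculate the fucoidan/vehicle ratio of medians per replicate, and test the coating-by-fucoidan interaction on log fluorescence. If bare uptake climbs while coated uptake stays level, SR-A1 deserves a knockdown. Evidence for this enhancement is narrow, so measure it with your own particles.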